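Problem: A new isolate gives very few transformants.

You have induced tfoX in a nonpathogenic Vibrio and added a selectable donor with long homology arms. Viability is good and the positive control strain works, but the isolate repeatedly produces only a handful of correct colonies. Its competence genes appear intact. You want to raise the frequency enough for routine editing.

Co-express qstR with tfoX before deleting the nuclease gene dns. Several uptake and integration genes need QstR, and isolates differ in how well they supply it. Protecting the donor cannot switch those genes on.

Put qstR behind tfoX in one inducible operon, retaining both. Test this against tfoX and empty vector, alongside your control strain, using 300 ng of donor with strain-matched 3 kb arms. Divide resistant colonies by viable cells and compare replicates logarithmically. A weak transformer may improve by two orders of magnitude, but do not expect that from efficient strains or those yielding nothing.

If counts stay low, examine a LuxR-responsive reporter in dense culture. Consider deleting luxO only if the signal is weak, and reassess growth and production afterward. Next, measure competence transcripts with and without induction. Change hosts if most fail to rise, and investigate Dns if they rise normally.

The plasmid swap comes first because it is cheap. These remedies have limited support and have not been compared with dns deletion, so verify the benefit in your isolate.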